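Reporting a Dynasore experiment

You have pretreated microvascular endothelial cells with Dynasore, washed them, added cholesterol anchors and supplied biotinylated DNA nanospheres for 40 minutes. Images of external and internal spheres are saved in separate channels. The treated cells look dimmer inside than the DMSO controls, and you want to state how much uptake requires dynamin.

Quoting the internal decrease as the dynamin-dependent share may overstate it. Pretreated cells can bind fewer spheres, even though a cholesterol anchor should not need endocytic machinery. Expect the external channel to be dimmer too. That would not mean the drug failed, since spheres bind continually from the medium and the two pools have no fixed sum.

Start with the images you have.

1. Validate the channel separation. Cells should have been fixed, saturated with the first streptavidin colour, permeabilised and stained with the second. If unpermeabilised cells show appreciable second colour, correct the staining first.

2. Subtract background and obtain intensities per cell. Divide Dynasore by DMSO within each channel, calling the surface ratio S and the internal ratio I. Raw intensities from two dyes cannot be compared.

3. Let the comparison decide your claim. When I is much smaller than S, an entry defect is likely. When they are alike, report that reduced attachment could explain the lower uptake.

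Then return to the bench.

4. Run a Dynasore dose series, scoring surface binding and cell health. The usable range may be narrow.

5. Match buffers and the order of additions across wells. Probe the anchors with a fluorescent complementary strand to see whether pretreatment changed their loading.

6. Vary the anchor or sphere concentration in DMSO wells and graph internal against surface intensity. See whether Dynasore wells sit under that curve. This is more reliable than I/S, because a change in binding need not produce an equal change in uptake.

7. Measure binding at 4 °C, and repeat with click anchors and unanchored spheres before attributing the effect to dynamin.

Why binding falls is unknown, and few systems have been examined, so rely on your own measurement for its size. A protocol that binds spheres before inhibition may still leave more of them outside.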